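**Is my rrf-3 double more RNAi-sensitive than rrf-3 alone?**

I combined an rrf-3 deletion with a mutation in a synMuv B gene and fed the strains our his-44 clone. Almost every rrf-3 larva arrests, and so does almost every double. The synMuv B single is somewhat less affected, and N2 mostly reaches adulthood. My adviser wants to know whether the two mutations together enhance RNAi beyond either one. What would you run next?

**Best answer:** Put all your pilot doses between half and full strength. Grow his-44 and empty-vector bacteria, match their densities, and combine them at 100%, 85%, 75%, 67% and 50% RNAi culture. The percentage is RNAi volume divided by total volume, so 67% is two parts RNAi to one part vector.

The reason is that arrest probably requires knockdown past a threshold. Your clone mostly fails in N2, so rrf-3 may be only just over the line. In that position, a 1.5-fold dilution can take a strain from almost all arrested to almost all growing. The familiar 100%, 50%, 25%, 10% layout would jump straight over the transition.

From there, proceed as follows.

1. Run the pilot on rrf-3, your more sensitive single. Add the double if you have spare plates.
2. Pick the strongest mixture that leaves about 5–20% of rrf-3 arrested. Don't chase 50% arrest, because a baseline near the floor works well for detecting enhancement.
3. If arrest plunges between neighboring mixtures, put the double on the weaker one or try an intermediate. Use less than 50% RNAi culture only if arrest is still common at that dose.
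4. Score the double and both singles on the same batch of plates, since small dosing differences can mimic a genetic effect. If everything arrests or everything grows, change the dose and repeat.
5. Give every genotype vector-only plates, and avoid high temperatures, at which many synMuv B mutants arrest without RNAi.
6. Back up the result with an inherently weak clone, such as myo-2, scoring L1 arrest.

A double that exceeds both singles supports separate pathways only if both alleles are null, so check your synMuv B allele.

The evidence for this narrow window is slight and concerns a different clone. Your strain and induction conditions could move it, which is why you should run the pilot before scaling up.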